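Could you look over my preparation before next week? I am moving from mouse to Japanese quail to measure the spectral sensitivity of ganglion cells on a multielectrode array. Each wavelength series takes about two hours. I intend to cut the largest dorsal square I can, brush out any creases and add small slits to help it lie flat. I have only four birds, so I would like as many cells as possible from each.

In bird retina, a tiny injury can start spreading depression, a travelling depolarisation that suppresses responses throughout the piece. Corners tend to trigger it even in high magnesium, so your large, slit square puts every cell at risk.

Choose tissue that has never creased, about 2–3 mm across or smaller if needed. Round all corners before transfer, omit the slits, and sketch the orientation.

This comes from practical observation in chicks and is plausible but unconfirmed for quail. Watch for a moving milky front, and check that repeated flashes give steady responses.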